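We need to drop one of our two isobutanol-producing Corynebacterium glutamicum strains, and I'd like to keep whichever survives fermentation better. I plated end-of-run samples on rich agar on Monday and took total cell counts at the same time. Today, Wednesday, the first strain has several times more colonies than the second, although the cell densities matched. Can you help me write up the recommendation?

Keep incubating those plates and mark new colonies daily until neither strain adds any for two consecutive days. Protect the agar from drying and allow at least five days, though that guide is thinly supported and your organism may differ. Product-stressed cells can start growing late, with delays that vary between related strains, so Wednesday's count blends survival with speed of recovery. Your second strain could finish well ahead or stay behind. Base the recommendation on final CFU/mL divided by total cells/mL, and report each strain's waiting time separately.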